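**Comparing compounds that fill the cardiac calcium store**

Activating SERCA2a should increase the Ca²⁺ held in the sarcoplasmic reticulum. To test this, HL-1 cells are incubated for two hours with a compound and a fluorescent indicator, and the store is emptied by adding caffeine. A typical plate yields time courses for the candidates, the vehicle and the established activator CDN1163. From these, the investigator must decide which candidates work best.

Express each peak's rise above baseline as a percentage of the mean rise in same-plate vehicle wells. CDN1163 makes a poor 100% standard because it also slows clearance dose-dependently, stretching half-decay from seconds to almost a minute and perhaps inflating the peak. Reduced Na⁺/Ca²⁺ exchange is the suspected but unproven cause. Since SERCA activation can occur without this slowing, time the fall from peak halfway to baseline in every well, with caffeine still present. Treat doses markedly slower than vehicle as confounded, and rank candidates on the remainder.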